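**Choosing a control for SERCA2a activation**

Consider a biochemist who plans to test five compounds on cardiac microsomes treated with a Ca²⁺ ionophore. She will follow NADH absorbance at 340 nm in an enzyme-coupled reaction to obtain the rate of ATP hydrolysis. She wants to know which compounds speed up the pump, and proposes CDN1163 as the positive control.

CDN1163 needs care in caffeine-release assays on HL-1 cells, where a 2 h exposure both heightens the Ca²⁺ peak and prolongs its decay. That makes it questionable as a standard for amplitude alone.

This experiment, however, measures ATP turnover in vesicles made permeable to Ca²⁺. There is no transient to prolong, whatever causes the slowing in cells, and the usual control is appropriate. Fit the linear decline in absorbance, subtract the Ca²⁺-independent rate, and compare each compound with vehicle. Keep CDN1163 as the positive control.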